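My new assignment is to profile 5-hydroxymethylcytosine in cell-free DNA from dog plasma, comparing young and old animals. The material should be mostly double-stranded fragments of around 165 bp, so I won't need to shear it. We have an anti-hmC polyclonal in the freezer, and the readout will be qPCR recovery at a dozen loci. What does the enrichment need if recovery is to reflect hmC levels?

The routine assurance is a clean methylated control, but that cannot show whether an antibody overlooks some hmC. On short synthetic duplexes, Active Motif 39769 passes that control while barely binding hmC opposite plain C, although it binds hmC opposite mC or hmC. I don't know whether our antibody does this on plasma DNA, and I have no need for intact duplexes. With the strands apart, the partner cannot matter. I'll fully denature every sample at 95°C for ten minutes, snap-cool it, and only then add antibody.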